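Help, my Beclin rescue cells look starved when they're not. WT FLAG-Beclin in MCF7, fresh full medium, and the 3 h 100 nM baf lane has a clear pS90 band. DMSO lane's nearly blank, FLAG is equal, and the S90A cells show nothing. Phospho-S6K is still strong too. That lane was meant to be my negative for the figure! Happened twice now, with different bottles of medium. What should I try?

Bafilomycin itself is almost certainly inducing S90 phosphorylation, as 100 nM for 3 hours can do this in fully fed cells. Your S90A and FLAG controls say the band is real, and strong phospho-S6K argues against starvation. The likely trigger is reactive oxygen species from V-ATPase inhibition. S90 is a target of AMPK and p38-activated MK2/MK3, which can respond while mTORC1 stays on, though which kinase acts here is uncertain.

Use fed plus DMSO as your negative, with S90A as the specificity control. Keep the baf lane in the figure, described as a separate treatment, and measure starvation induction as pS90/FLAG in the drug-free lanes.

To check the cause, pretreat fed cells with 5 mM N-acetylcysteine for 1 hour, then add baf or DMSO. Losing the band supports oxidative stress. Keep this separate from your flux assay, since antioxidants can alter autophagy.

You can also probe your leftover lysates for phospho-ACC (Ser79) and phospho-HSP27 (Ser82). A rise in ACC phosphorylation points to AMPK, while HSP27 points to p38/MK2. Then try 10, 30 and 100 nM baf for 1 and 3 hours, with matched DMSO and a starved positive control. Choose the mildest treatment that gives maximal LC3-II accumulation with little pS90. Add baf from a small premix to the existing medium, handling the DMSO wells identically, since medium changes can also trigger stress signaling.

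If pS90 appears whenever the block works, try E-64d plus pepstatin A at 10 µg/mL each, which inhibit degradation without targeting the pump, and check that they leave pS90 low. Chloroquine is a poorer substitute because it also stresses lysosomes. Failing that, measure pS90 without inhibitors and LC3 flux in parallel wells, since the phosphorylation readout doesn't need baf.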